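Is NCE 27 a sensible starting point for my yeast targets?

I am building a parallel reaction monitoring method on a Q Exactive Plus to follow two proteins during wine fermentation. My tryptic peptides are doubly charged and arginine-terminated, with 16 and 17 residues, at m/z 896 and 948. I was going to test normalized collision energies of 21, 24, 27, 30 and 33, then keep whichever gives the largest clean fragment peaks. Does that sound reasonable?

Yes, run that series. Searching around 27 misleads when doubly charged, arginine-terminated peptides are short, near m/z 400-460. They break very easily and usually give their best signal at a direct collision energy of 10-12, at or just above this instrument's minimum. At 16 and 17 residues, your targets are well outside that group, so there is no reason to borrow its low settings. Plot each peptide's clean fragment areas against NCE and take the best value, widening the series if an end point wins.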